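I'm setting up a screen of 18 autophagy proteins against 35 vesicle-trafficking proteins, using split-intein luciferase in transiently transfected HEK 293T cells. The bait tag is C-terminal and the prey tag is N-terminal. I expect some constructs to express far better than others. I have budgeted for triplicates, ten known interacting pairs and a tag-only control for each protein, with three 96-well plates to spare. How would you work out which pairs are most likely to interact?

Spend the spare plates on non-interacting pairs, because they will tell you what background to expect at each expression level. It is tempting just to divide pair signal, S, by the product of the bait and prey tag-only signals, B × P. In your system, however, background goes up only about five times when that product goes up ten times. The quotient shortchanges high-product pairs and gains you little over raw counts.

1. Assemble roughly 80 pairings of your constructs that have no plausible reason to bind. In triplicate they will take 240 wells. Treat that number as adjustable, but make sure they stretch from the lowest to the highest B × P among your candidates.

2. Transfect and read them together with the candidates, the ten positives and all the tag-only controls. Average the replicates and take base-ten logs.

3. Set aside some negatives, perhaps a quarter, from across the range. Fit log S = α + β·log(B × P) to the rest. Keep candidates and positives out, since real interactions would pull the line upward.

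4. Compute log S − α − β·log(B × P) for every pair. Background scores about zero, and a tenfold excess scores one.

5. Plot the reserved negatives' scores against log(B × P), looking for a horizontal band. Mark any candidates that the negatives do not bracket.

6. Try the negatives' 95th percentile as a cutoff, which lets through about one non-interactor in twenty. If you insist that no negative pass, be prepared to lose around half your true interactions.

I expect a slope near 0.7. A slope close to one would persuade me that division is adequate for your screen after all. A curve or a shapeless cloud would make me withhold trust in the line until you had checked readout linearity and measured expression directly. Unless you see one of those, rank by the score in step 4 and start validation with the highest pairs.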